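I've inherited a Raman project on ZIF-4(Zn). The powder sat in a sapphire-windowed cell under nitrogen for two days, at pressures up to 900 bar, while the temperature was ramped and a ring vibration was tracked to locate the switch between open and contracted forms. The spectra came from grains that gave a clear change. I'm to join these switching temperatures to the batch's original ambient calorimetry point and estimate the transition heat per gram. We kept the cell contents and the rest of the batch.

A quick line through all the points could connect two different materials, and the heat would assume that every grain still switches. Compressed nitrogen in the pores can remake this powder within hours, far short of its listed amorphization limits. The transition can stay displaced by tens of kelvin, and perhaps half the mass can stop responding, partly by becoming a dense polymorph. Spectra from responsive grains would hide that loss.

My most important task is to examine the cell contents as an unknown.

1. I'll establish what we started with, using unexposed powder for particle sizing, calorimetry and diffraction through the transition, including how much never converts.

2. I'll put the recovered powder through ambient calorimetry over a generous temperature window, watching for a shallow peak somewhere new.

3. I'll take bulk diffraction patterns on its warm and cold sides and calculate f = 1 − w(dense) − w(untransformed) from whole-sample mass fractions. Then ΔS(active) = ΔS(total)/f, or at least that much if I miss inactive material. I'll report both, but the heat per gram of powder is T × ΔS(total).

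4. I'll pressurize fresh portions for lengthening periods and remeasure them at ambient pressure until they agree. That tells me which early spectra caught a sample still changing.

5. I'll replace the original ambient point with the recovered one, for display only. Some gas probably escapes when the cell opens, so dT/dp must come from the pressurized spectra.

6. I'll compare that slope with the specific volume change over ΔS(active). Raman measures no heat, so checking isobaric against isothermal heats will need a pressure calorimeter.

7. Before reloading this powder, I'll scan it again, since the slope can barely move while the active mass dwindles.

Trapped gas is only the likely explanation for the shift, and I can't count on vacuum to restore anything. If we want the empty framework's boundary, I'll need fresh powder in a non-penetrating liquid.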